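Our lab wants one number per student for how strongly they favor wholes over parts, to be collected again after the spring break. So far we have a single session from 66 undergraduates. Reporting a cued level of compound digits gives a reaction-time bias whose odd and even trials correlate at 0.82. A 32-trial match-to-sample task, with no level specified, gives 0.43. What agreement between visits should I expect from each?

Expect roughly 0.3 to 0.4 for the digits and, tentatively, 0.6 to 0.7 for matching, so favor matching. Retest r ≈ stability × √(reliability₁ × reliability₂), with each reliability equal to 2h/(1+h) for odd-even correlation h. Stability, meaning how well error-free scores persist, is low when the level is cued, however many trials you run. Undirected bias appears to last better, and your 0.43 rests on too few trials to cap it, even after correction. Matching evidence is limited, so pilot both tasks twice and bootstrap participants to compare retest correlations.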